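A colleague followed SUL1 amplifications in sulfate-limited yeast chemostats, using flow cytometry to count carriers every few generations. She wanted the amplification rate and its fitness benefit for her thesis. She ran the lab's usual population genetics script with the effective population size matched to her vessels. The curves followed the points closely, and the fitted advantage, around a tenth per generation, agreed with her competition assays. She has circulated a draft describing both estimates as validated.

Trajectories like these arise as cells divide at overlapping times, draw down a shared nutrient and wash out, beginning from an inoculum that must first grow up. Her script uses a Wright–Fisher model, which leaves those dynamics out. Its formation rate absorbs the resulting timing error, leaving the fit and the selection coefficient intact. With an advantage like hers, expect a rate roughly three to five times too large and a credible region that misses the truth.

The fitness claim can stay, but the rate needs reanalysis. She should refit each vessel with a stochastic chemostat simulator that starts at inoculation and includes sulfate-dependent growth, washout and competing beneficial mutants. Alternatively, she can simulate chemostat trajectories at known parameters near hers, run her script on them, check interval coverage, and divide her rate by the estimated-to-true ratio.

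If neither is feasible, she can divide the estimate by four, the lower bound by five and the upper bound by three, calling this approximate because the supporting evidence is limited. In every case, the rate should be described as model-dependent.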